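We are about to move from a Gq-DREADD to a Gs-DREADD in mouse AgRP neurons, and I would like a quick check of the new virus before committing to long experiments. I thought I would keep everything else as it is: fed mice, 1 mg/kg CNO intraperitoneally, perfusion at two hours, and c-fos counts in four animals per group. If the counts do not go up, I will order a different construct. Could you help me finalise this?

Change your primary stain to phosphorylated CREB (pCREB). On this schedule, Gq activation gives AgRP neurons strong c-fos and no detectable gain in pCREB, but Gs activation raises pCREB and leaves c-fos looking like baseline. That same Gs receptor drives days of feeding, so your rule would throw out a good virus. My hunch is that Fos needs more than CREB phosphorylation in these cells, though I could be wrong about that.

Keep your dose and timing, and keep the mice fed, as a 20-hour fast is enough to raise pCREB. Begin with about three expressing mice on CNO and three on saline. Stain adjacent sections for the two markers, using fasted tissue as the pCREB positive and your Gq tissue as the c-fos positive. Immunostain the receptor's tag if the cells are hard to find.

For every mouse, work out what percentage of receptor-positive cells contain pCREB. Let that difference and its animal-to-animal variation replace your inherited four per group, and include reporter-only mice on CNO in the full comparison. If pCREB rises with CNO only in receptor-expressing mice, keep the virus, whatever c-fos shows.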